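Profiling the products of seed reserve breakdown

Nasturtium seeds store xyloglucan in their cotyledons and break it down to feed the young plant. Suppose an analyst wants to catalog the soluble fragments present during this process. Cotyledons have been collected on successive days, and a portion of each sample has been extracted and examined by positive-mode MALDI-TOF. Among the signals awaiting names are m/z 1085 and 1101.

The lighter signal is provisionally sodiated Hex₄Pent₃, calculated at 1085.338. Habit suggests that the heavier is its potassium adduct, at 1101.312. Yet the same sugar with one more oxygen gives a sodium adduct at 1101.333. Resolving these requires a resolving power above 50,000, which routine MALDI-TOF lacks. Pooling the peaks therefore risks overstating one compound while overlooking another.

Substantial oxidation can occur in germinating Arabidopsis seeds lacking α-xylosidase. Its cause and role are unknown, and nasturtium must be tested in its own right.

Begin by adjusting homogenized tissue to 70% ethanol, adding no glycanase. Centrifuge, dry the supernatant and take it up in water. Carry an unmodified standard through the same operations to learn whether they introduce oxygen.

The decisive step is liquid chromatography with high-resolution negative-mode electrospray, because deprotonated ions contain neither metal. A size-exclusion column in 50 mM ammonium formate with 0.1% formic acid is suitable. Search for each expected [M−H]⁻ ion and for a companion 15.995 Da above it. The values are 1061.341 and 1077.336 for Hex₄Pent₃, or 1223.394 and 1239.389 with another hexose. A search confined to unmodified masses can miss an accumulation altogether.

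Then fragment any heavier companion. A normal 4-substituted reducing-end hexose sheds 120 Da by cross-ring cleavage, so a 136 Da loss, from 1077 to 941, shows that this residue holds the added oxygen. Ions at 131, 149 and 293 support xylosyl branches, while 647 and 353 reflect further backbone cleavage. Assignments lacking good fragments remain tentative.

Integrate the forms individually and compare days against a reference peak. Sucrose qualifies only if it stays constant during reserve breakdown. Oxidized sugars may respond more strongly in negative mode, so molar ratios require standards.

Finally, respot the MALDI sample with excess sodium. A potassium adduct should diminish relative to 1085, although a partial fall leaves a mixture possible. Where only MALDI is available, report 1101 as either species or both.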